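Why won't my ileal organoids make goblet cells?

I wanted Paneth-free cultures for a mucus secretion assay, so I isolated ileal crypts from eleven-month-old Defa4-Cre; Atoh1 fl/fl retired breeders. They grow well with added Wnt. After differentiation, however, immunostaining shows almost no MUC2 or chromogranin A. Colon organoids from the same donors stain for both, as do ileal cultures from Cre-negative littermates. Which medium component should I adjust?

Best answer: Check the donors before changing the medium. This cross serves for Paneth ablation in youth, but by roughly six months you should expect small intestinal goblet and enteroendocrine loss too. The colon is spared, which fits your cultures. Your starting crypts may already have lacked Atoh1.

Stain banked donor ileum for lysozyme, MUC2 and chromogranin A beside littermate ileum and donor colon. Then restart from mice aged 6–10 weeks, confirming goblet cells in both tissue and cultures. Evidence on timing is thin, so validate each donor age you use.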